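A control that nudges the outcome the same way as the treatment makes a real effect look small. Yeast workers meet this when they warm cells for an hour to disable a temperature-sensitive protein. Warming itself suppresses the granules that form during starvation, possibly through chaperones, so a defective mutant resembles its equally warmed control.

Biochemists meet it when testing whether proteins rupture red blood cells. Buffer alone can rupture some, whereas protein can shield them, probably by coating surfaces. Take away the buffer reading and a weak but real activity may vanish.

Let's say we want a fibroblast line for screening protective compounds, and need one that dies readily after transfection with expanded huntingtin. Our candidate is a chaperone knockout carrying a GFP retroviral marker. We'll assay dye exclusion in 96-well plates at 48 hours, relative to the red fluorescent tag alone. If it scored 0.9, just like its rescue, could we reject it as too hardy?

Expressing the tag is an intervention, as warming and bare buffer are, and its toll gets written off as baseline. If the tag halves the knockout's survival, that reassuring 0.9 means 0.45 overall. We would be calling a fragile line hardy.

Once they carry a GFP vector, cells with defective proteostasis can be killed even by a fluorescent protein. So test the exact derivative you would screen, and its rescue, with reagent lacking DNA, tag, normal huntingtin and expanded huntingtin. Normalise all three constructs to each line's reagent-only wells. Similar losses with all three, confined to the knockout, would suggest a line suited to screening against general expression stress. For an expansion-specific screen, require the expanded protein to fall clearly below the normal one as well.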